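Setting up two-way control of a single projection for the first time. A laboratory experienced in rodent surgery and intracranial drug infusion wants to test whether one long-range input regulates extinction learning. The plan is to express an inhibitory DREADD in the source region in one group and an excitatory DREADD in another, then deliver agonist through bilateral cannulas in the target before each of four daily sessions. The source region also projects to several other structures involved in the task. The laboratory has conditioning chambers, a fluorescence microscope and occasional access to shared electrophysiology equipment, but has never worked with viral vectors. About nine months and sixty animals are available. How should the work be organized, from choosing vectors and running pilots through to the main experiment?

I would build the study around the inhibitory arm and make the excitatory arm conditional on a pilot. Local agonist at hM4Di terminals is well established for suppressing release. hM3Dq reliably excites cell bodies, but at terminals it may increase release, do little or even reduce evoked transmission.

Start biosafety approval now, and order ready-made AAV5 or AAV8 carrying hM4Di-mCherry, hM3Dq-mCherry and mCherry alone, all under hSyn. In months one to three, use six animals to refine injections, starting with 300 to 500 nL per side in rats, or half that in mice, at about 5 × 10¹² vg/mL. Inject at 100 nL/min and wait ten minutes before withdrawing. Allow six to eight weeks for terminal expression, and immunostain for mCherry to see the fibers.

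In months three to five, give ten animals to a functional pilot, booking the rig and a collaborator early. Coexpress an opsin with each DREADD and measure light-evoked responses in target slices before and after agonist, including DREADD-free controls. Target c-Fos alone cannot tell you which way transmission changed.

Use the remaining 44 animals in months five to eight, in two balanced cohorts, leaving a month for blinded histology. Three groups, all receiving agonist, should give about twelve each after exclusions, enough for large effects only. Infuse 0.3 to 0.5 µL of CNO per side 10 to 15 minutes before sessions. Published concentrations span roughly 3 µM to 1 mM, so favor the lower end to limit spread. Match groups on acquisition, habituate them to infusions, and add a drug-free retrieval test to separate learning from performance.

If hM3Dq does not enhance transmission, use retrograde Cre in the target, Cre-dependent hM3Dq in the source and systemic agonist, accepting that collaterals to your other structures will be recruited. Optogenetic terminal stimulation is better when timing matters, although antidromic spikes can also reach collaterals. If specificity is essential, spend those animals on an hM4Di vehicle group instead.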